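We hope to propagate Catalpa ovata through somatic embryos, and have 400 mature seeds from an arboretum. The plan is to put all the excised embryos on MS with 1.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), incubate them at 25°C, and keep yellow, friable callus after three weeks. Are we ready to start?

You would be staking your whole supply on a convention from other plants. Even widely successful recipes have exceptions, and one in a close relative justifies a pilot.

Mature Catalpa bungei embryos give only brown, dying callus on such medium, whereas BA-rich medium gives green, compact callus that later yields embryogenic tissue. Since the cause is unknown, I can only suspect that C. ovata behaves similarly. If so, you would waste your seed.

Compare your medium with MS containing 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA), using three replicates of about 27 explants each. Score green, yellow and brown callus separately. Keep the green too, taking it through DKW medium with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, then MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Commit the remaining seed once a route produces embryos.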